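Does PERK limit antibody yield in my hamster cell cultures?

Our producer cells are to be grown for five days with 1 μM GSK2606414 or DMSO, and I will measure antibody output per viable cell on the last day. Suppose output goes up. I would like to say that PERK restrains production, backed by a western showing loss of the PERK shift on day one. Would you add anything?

Blot phosphorylated and total IRE1α alongside PERK on day five, when you measure output. In Zika-infected human lung epithelial cells, this drug spares IRE1α on day one but partially lowers its phosphorylation on days two and three, while blocking PERK throughout. Your western would miss such a change. Selectivity in hamster producer cells is an open question, so it needs showing at your endpoint.

Harvest drug and DMSO cultures, plus time-matched nonproducing controls, in three independent repeats, and confirm viability. Lyse in 4% SDS, 125 mM Tris pH 6.8, with protease and phosphatase inhibitors. Score PERK by band shift. From low exposures, calculate phospho-IRE1α over total, scale it to the nonproducing DMSO control, and compare drug with vehicle.

Should that ratio drop along with PERK phosphorylation, describe the yield as a response to a treatment that lowers both. Then examine earlier days and treat PERK-null cells, where a drop indicates off-target action. Credit the gain to PERK only once day five shows the shift gone and phospho-IRE1α unchanged.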